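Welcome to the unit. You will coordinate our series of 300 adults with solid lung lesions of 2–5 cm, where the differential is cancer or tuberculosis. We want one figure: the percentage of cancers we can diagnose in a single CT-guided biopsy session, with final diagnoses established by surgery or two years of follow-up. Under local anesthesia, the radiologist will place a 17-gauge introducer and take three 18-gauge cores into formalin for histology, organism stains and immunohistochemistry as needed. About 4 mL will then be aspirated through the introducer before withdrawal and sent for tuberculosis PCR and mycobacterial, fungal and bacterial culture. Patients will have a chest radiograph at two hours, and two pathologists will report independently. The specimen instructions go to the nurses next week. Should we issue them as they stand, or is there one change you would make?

Three 18-gauge cores from a solid lesion of 2 to 5 cm should usually supply enough tissue for diagnosis and immunohistochemistry, so more passes would add risk for little return. Formalin kills mycobacteria, but the cultures have their own unfixed specimen. Surgery or two years of follow-up should expose nearly all missed cancers, independent reporting addresses reader variation, and the radiograph at two hours is a conventional check for pneumothorax. None of these needs altering.

The remaining issue is where malignant cells go during the session. Those inside a core reach a pathologist. However, lesions of this size can be necrotic, fibrotic or surrounded by inflammation, and three cores through one introducer sample closely neighboring tissue, so they can all be nondiagnostic for the same reason. Cells loosened by the cutting, or drawn from adjacent viable tumor by suction, enter the aspirate. Under the present instructions, all of those cells are then lysed for PCR or processed for culture, and nobody examines them. A patient could have diagnostic cancer cells removed during the session and still be counted as a miss.

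The aspirate may be mostly blood, and in most cancers it would only repeat the finding in the cores. Even so, cytology and core histology do not fail in exactly the same patients, and the figure sought is the yield of the whole session. Examining fluid already collected needs no further puncture, and the opportunity cannot be recovered afterward.

The real cost is less material for microbiology, which matters when tuberculosis is the alternative diagnosis. A modest share of 4 mL should nevertheless leave a workable volume for PCR and cultures, whereas placing the whole sample in fixative would destroy them.

The instructions should go out with one change: divide the aspirate, sending about 1 mL in cytology preservative for a cell block, and count an unequivocally malignant result toward the session's yield. The nurses should fill the sterile microbiology container first and keep it free of fixative. Confidence is fairly high that this is worth doing, although the number of additional cancers found is uncertain and may be small.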